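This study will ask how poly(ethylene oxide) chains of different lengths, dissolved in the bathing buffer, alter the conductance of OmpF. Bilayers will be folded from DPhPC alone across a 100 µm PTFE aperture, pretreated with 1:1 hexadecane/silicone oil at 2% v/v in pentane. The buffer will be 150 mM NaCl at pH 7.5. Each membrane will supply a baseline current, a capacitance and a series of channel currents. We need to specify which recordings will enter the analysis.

Membranes will be prepared with the stated pretreatment. That oil mixture does cause leaks when the bilayer is a 1:1 blend of DPhPC and a short polybutadiene-b-poly(ethylene oxide) copolymer, for which 4% hexadecane in pentane is used without silicone. Here the polymer is a solute, and the membrane is formed from pure DPhPC, which seals well with the mixture. No comparison of oils is needed.

Eligibility will be decided before protein or polymer is added. Leak conductance will be calculated as baseline current divided by voltage, with a working limit of 0.1 nS, equivalent to 10 pA at 100 mV. Capacitance must also be consistent with a thinned bilayer, because an oil plug can pass the leak test. Membranes failing either check will be counted and replaced.

For accepted membranes, we will subtract the baseline and express channel conductance with polymer as a fraction of that without it. Each membrane will count as one replicate. All chain lengths will be run with the existing hexadecane/silicone preparation.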